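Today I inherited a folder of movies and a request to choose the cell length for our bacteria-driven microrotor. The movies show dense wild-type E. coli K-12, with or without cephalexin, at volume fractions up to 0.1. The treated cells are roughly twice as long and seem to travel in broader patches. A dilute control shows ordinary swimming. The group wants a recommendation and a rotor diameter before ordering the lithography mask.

I am tempted to choose the long cells and size the rotor to the patches. But are those patches flows, or cells stuck together? Cephalexin elongation can make Antigen 43 aggregation much worse, and a dilute control offers too few collisions to reveal it.

So I will look at both preparations under the microscope at 0.1, after as long as a rotor run would last. If they are dispersed, the movies stand. If they clump through Antigen 43, I need both lengths refilmed in Δflu. I must also see that the untreated deletion behaves like its parent in collective flow and chemotaxis, and that the lengthened deletion swims normally without aggregating.

Then I can compare equal volume fractions using E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where ṽ is the Fourier-transformed velocity and A is the field area. The peak's excess over its dilute value measures collective motion, and its position q* gives vortex size π/q*.

Length may bring no gain, or even a loss, and chamber depth probably sets vortex size. Those expectations rest on little evidence, so I will measure at our device's depth before we order.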